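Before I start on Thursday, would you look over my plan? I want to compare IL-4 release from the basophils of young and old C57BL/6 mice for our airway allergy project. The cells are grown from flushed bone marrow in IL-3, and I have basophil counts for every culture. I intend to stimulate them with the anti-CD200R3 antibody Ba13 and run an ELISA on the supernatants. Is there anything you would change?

Most people would reach for Ba13 here, and that is a sound choice. The concern with it arises in enzyme-digested lung, where 1 µg/mL can fail to release cytokines from preparations that respond to the anti-FcεRIα antibody MAR-1. Your basophils come from marrow culture and involve neither lung tissue nor digestion. Ba13 is an established stimulus for such cells, so go ahead.

1. Harvest all cultures on the same culture day, wash them, and check viability.
2. Plate equal numbers of live basophils, keeping IL-3 exposure identical because it influences IL-4 output.
3. Add Ba13 at the concentration recommended for activation. Give each mouse's culture its own isotype and untreated wells.
4. Collect every supernatant after your usual interval and run the ELISA.
5. Subtract the isotype value and compare ages, treating each mouse as one replicate.

Results with these antibodies vary from lab to lab, so confirm on the first plate that Ba13 raises IL-4 above isotype in the young cultures. Then interpret any age effect as a difference in CD200R3-triggered release from cultured basophils.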